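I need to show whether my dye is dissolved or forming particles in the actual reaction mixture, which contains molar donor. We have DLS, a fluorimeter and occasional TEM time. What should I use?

Use DLS on the actual mixture as your main evidence, backed by fluorescence. Save TEM for confirmation, because drying molar donor leaves residue and can create particles that were never in solution.

- For DLS, compare the full mixture with a dye-free blank at identical settings. Filter the medium at 0.2 µm before adding dye, but never afterwards. Look for a count rate well above the blank and a reproducible correlation decay, since concentrated donor can scatter by itself. Enter the mixture's real viscosity and refractive index, as water's viscosity will inflate the sizes. Check that the dye doesn't absorb at the laser wavelength.
- On the fluorimeter, compare the mixture with the same dye concentration in a good solvent. Shifted bands or a changed shape support aggregation. Intensity alone is ambiguous, because donor can quench emission while viscosity can enhance it.
- For TEM, request cryo if available. Otherwise, blot thoroughly and prepare a dye-free grid alongside.

The quickest cross-check is to centrifuge at about 15,000 g for 20 minutes and measure the dye left in the supernatant against an unspun sample. Losing both dye and scattering is convincing evidence of particles. Very small ones may stay suspended, so if nothing pellets, try a 10 kDa spin filter, with a dissolved dye control for membrane binding.

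Molar ascorbate can dissolve a cationic aggregation-induced emitter despite the high ionic strength. If that's your combination, try about 25 mM NaI in one aliquot as a positive control, since iodide pairs with the headgroups and promotes assembly.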